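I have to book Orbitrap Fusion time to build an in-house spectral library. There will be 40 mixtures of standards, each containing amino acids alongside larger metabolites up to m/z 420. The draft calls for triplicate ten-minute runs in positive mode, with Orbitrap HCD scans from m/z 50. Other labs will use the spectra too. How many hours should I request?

The arithmetic gives 20 hours, provided one acquisition records every compound faithfully. That assumes an even response over a broad window, and the range an instrument allows can be wider than the range it measures well. Replicates would simply repeat any distortion.

For Fusion HCD, the useful range can end near five times the first mass, probably because transmission falls off, although the familiar Orbitrap rule promises fifteen. From 50, my standards above about 250 could enter the library with their large fragments understated. Someone using a Q Exactive, where 50 works, might then reject a correct identification, and I'd have to reacquire the entries.

The effect isn't consistent across labs, so I'll book a pilot first. One mixture of small, medium and large standards, run in triplicate at starts of 50, 70, 85 and 100, takes two hours. With collision energy and filling constant, a rise in absolute heavy-ion signal would show that we have the problem. I'll plan on recording the library from 85, with separate injections from 50 for precursors below 250 to capture fragments such as 70, 72 and 84. That makes 42 hours before blanks, of which I can release 20 if the pilot shows that 50 loses nothing.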